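A kinase-dead mutant is supposed to tell you which of a protein's jobs require catalysis. Put the K78I mutant of LKB1 into tumour cells lacking that enzyme, and much of their gene expression recovers. You might conclude that catalysis is dispensable, but the mutant probably has just enough left to do the work.

Cell biologists meet something similar when they immortalise fibroblasts with large T, a protein that holds down the damage regulator p53. Under heavy, prolonged DNA damage, p53's targets come on regardless, probably because the hold is incomplete. Each time, the label promises more than the intervention delivers.

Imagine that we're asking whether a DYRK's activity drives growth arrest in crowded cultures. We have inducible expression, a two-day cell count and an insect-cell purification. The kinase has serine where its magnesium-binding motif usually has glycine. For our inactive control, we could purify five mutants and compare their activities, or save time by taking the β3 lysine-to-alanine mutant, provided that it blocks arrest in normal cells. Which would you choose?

Notice that the quicker route never measures the thing it claims to have abolished. Any function that survives will then be treated as zero. Our lysine mutant stands where K78I and the restrained p53 stood, and anything it still accomplishes would be wrongly filed as independent of catalysis.

Wouldn't blocking arrest prove it dead? Here you need a fact that neither comparison supplies. A divergent DYRK's lysine mutant can suppress the cellular response almost as well as gene deletion while keeping about half its activity on a generic substrate. Much less active mutants may suppress nothing. We don't know why, or how widespread this is.

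So purify the five. Alongside the lysine mutant, take a catalytic-aspartate mutant, the activation-loop tyrosine-to-phenylalanine mutant and two substitutions at atypical residues. Assay equal amounts in the linear range, with wild type and a mock purification. Choose one near background, and confirm that it is expressed and leaves cells viable before you count them.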